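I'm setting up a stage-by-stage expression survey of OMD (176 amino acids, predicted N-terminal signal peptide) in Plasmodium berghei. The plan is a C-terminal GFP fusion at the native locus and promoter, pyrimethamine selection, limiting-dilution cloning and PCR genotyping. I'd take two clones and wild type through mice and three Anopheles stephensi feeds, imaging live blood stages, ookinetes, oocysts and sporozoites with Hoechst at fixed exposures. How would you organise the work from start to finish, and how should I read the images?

Let's follow the protein. The native promoter sets when it is transcribed, and the signal peptide should take it into the ER and be removed, leaving GFP attached at the other end. At about 27 kDa, GFP outweighs OMD's roughly 20 kDa, so could it disrupt function? Size alone is a poor predictor, and many small proteins tolerate it. Because we tag the only copy, our passage through mosquitoes alongside wild type should expose any serious loss of a function needed there. A subtler defect is unlikely to change which stages express it.

Next, the fusion could be stored, secreted or cleaved. Secretion would have to leave almost nothing inside to hide expression, whereas proteins in transit or in secretory organelles are commonly visible. Cleaved GFP could mislead us about location, which an anti-GFP blot checks: we expect roughly 45 kDa for the intact fusion.

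We can go ahead as planned. We make the in-frame fusion, transfect schizonts, select and clone, then confirm both junctions and loss of the unmodified locus. We image asexual stages and both gametocyte sexes, check exflagellation, and examine ookinetes at 18–24 hours. For each feed, we count and image oocysts around days 10–14 and salivary gland sporozoites around days 18–21, then confirm transmission to mice.

We score each stage against the same wild-type stage at the same exposure, using Hoechst and morphology to identify the cells. Signal above that background in both clones means OMD-GFP is present, though it may have been made in the preceding stage. Perinuclear, punctate, apical or peripheral signal would fit the secretory pathway, with markers needed to name an organelle. We report dark stages as having no detectable retained fusion.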